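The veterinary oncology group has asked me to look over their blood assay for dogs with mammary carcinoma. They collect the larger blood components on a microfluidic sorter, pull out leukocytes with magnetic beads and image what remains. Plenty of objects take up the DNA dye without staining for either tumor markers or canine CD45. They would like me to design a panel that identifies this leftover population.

Ordinarily I would add lineage antibodies, but that assumes intact cells. Bare nuclei lack surface antigens and can dominate this residue, well ahead of erythroblasts. I will label their envelopes with fluorescent concanavalin A, set the gate using isolated canine nuclei against whole cells, and count lectin-positive, lineage-negative objects. With dog-validated stains for leukocytes, erythroblasts (glycophorin A or an equivalent) and megakaryocytes (continuous CD41), coverage could exceed 90%. That expectation comes from sparse human evidence, so I will test healthy dog blood and check for missing cytoplasm in brightfield.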